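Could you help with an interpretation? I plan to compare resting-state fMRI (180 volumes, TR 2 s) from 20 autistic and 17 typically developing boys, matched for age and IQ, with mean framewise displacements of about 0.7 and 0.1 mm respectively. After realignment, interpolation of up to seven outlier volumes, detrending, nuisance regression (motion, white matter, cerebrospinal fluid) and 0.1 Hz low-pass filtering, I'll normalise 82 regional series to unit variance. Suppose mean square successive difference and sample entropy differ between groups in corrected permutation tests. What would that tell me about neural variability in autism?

The number I keep returning to is the sevenfold difference in head movement. A mean framewise displacement of 0.7 mm exceeds the 0.2 to 0.5 mm commonly used to flag individual bad volumes, so much of a typical scan in your autistic group may be affected. Interpolating seven volumes repairs under 4% of the series. Realignment and nuisance regression help, but leave spin-history effects, changing field distortions and signal shifts that outlast the movement.

Both of your measures respond directly to those residuals. After scaling to unit variance, mean square successive difference is approximately twice one minus the lag-one autocorrelation, so it measures temporal smoothness. Abrupt disturbances can raise it, while prolonged shifts can lower it. Sample entropy uses a tolerance tied to the standard deviation, so large artefacts can make the remaining signal seem more regular. Low-pass filtering spreads spikes into the retained band, and interpolation adds artificial smoothness. Agreement between the measures would therefore offer little reassurance.

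For this to be harmless, residual motion would have to contribute much less than the group effect. With such different movement and a probably modest neural difference, it could easily account for the whole result. Permutation testing cannot help, because motion travels with the diagnostic label. Adding displacement as a covariate is also weak protection if the groups barely overlap.

The result would show that the processed BOLD signals differ in temporal structure, but it would not establish altered neural variability in autism, and motion would be my leading explanation. Plot both measures against displacement within each group, then compare motion-matched boys using equal amounts of clean data, without taking differences or entropy templates across censored gaps. If too few autistic boys qualify, which seems likely, you will need lower-motion scans, helped by mock-scanner training and longer acquisitions.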